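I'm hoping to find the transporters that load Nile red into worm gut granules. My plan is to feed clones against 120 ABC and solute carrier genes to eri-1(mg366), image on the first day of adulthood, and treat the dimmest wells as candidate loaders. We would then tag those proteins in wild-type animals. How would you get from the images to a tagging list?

A list taken straight from those wells could include supposed loaders whose knockdown increases staining in normal worms. Plenty of eri-1 hits merely fade in N2, but some flip.

Repeat both dim and bright hits in four biological replicates of N2, scoring each strain against its own vector control. Rerun any flips in both strains together, with shared cultures and matched stages. If healthy animals still differ, record both outcomes. Tag the transporters whose knockdown dims both strains, and hold the flipped ones until a mutant or rescue shows that they promote staining.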